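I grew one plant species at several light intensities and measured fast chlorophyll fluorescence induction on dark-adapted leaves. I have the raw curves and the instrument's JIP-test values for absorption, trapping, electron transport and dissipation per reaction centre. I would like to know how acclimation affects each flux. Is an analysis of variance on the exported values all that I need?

Your groups differ in growth light, which can change excitation sharing between photosystem II units. The exported fluxes assume no sharing. Connected units give a flatter early rise, so the better-connected group is underestimated more, sometimes enough to create or reverse a treatment effect.

Return to each curve and read F50, F100 and F300 (at 50, 100 and 300 µs), FJ (at 2 ms) and the maximum Fm. Then calculate its curvature constant C.

- VJ = (FJ − F50)/(Fm − F50)
- W = (F100 − F50)/(FJ − F50)
- WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5)
- C = (WE − W)/[VJ × W × (1 − WE)]

Confirm that the exported fluxes also use F50 as their origin, and multiply all four by that curve's own 1 + C. Inspect curves with negative or extreme C, since early noise matters greatly.

Run your analysis on both versions and report both. Any effect that disappears or changes sign depends on the connectivity model. That model remains debated, so check which version fits chlorophyll content and CO₂ gain per absorbed photon.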